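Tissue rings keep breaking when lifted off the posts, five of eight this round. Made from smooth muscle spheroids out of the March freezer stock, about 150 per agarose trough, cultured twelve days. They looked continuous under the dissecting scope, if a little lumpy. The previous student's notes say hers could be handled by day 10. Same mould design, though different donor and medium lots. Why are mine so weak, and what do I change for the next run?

Most likely the spheroids have only partly fused, since lumps at day 12 suggest narrow joins that snap under load. Thaw damage is my first suspect, particularly if hers were fresh. Recover them for 24 to 48 hours, wash off debris and pack the trough two or three deep, matching her total cell number as well as spheroid count.

Next is too little collagen. Add 50 µg/mL ascorbate-2-phosphate with changes every two days, and consider 1 ng/mL TGF-β1 once they have fused. Third is a slower or later-passage donor, or a poorer serum lot, which may mean culturing for 18 to 21 days or switching.

Section the broken rings for H&E and picrosirius red. Breaks between spheroids with dead cells along the joins implicate the stock or the thaw, while well-merged tissue with little collagen points to medium or donor. Before committing another batch, pair spheroids in low-attachment wells, comparing fresh with frozen in your medium and another lot. Good pairs should be largely merged within 48 hours. If you thaw straight into serum-free medium, add pairs washed through 90%, 50% and 10% serum, five minutes each. Lowering protein gradually can spare the surface cells of cartilage microtissues, though it may not help smooth muscle.

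Next run, test one ring at day 14 and leave the rest longer if it's fragile. Keep them submerged and cut the agarose post away, which avoids stretching them over it. If frozen spheroids still fail, use fresh ones or seed a cell suspension directly into the troughs.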